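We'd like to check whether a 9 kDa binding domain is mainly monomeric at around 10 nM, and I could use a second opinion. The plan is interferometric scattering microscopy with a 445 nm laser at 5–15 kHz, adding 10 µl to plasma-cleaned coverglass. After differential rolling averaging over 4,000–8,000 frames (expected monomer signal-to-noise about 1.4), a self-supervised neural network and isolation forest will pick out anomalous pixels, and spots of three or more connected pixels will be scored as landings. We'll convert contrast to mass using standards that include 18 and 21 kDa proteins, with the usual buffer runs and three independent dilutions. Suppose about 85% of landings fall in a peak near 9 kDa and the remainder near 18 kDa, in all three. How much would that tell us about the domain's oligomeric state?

Let's follow the protein from tube to histogram. At 10 nM we lose some to plastic, and the rest must diffuse to the glass and stick. Monomers arrive slightly faster, by roughly 1.3-fold, but to turn a mostly dimeric solution into 85% monomer landings, we'd need more than a fivefold bias. That is unlikely for two forms with largely the same surface.

Next, each landing becomes a spot. At a signal-to-noise of 1.4, speckle could pass the three-pixel rule and pile up near the detection limit, resembling 9 kDa. To reverse our conclusion, though, over four-fifths of that peak would have to be false. Buffer runs processed identically would reveal a background that large. Meanwhile, we'll miss monomers more often than the brighter dimers, which understates the monomer share.

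Finally, contrast becomes mass. Noise and thresholding can shift the small peak, but our 18 and 21 kDa standards show where dimers belong, so we're unlikely to be mislabelling them by twofold.

Provided buffer counts are well below sample counts, we can conclude that the domain is mainly monomeric at around 10 nM. The 85% of landings corresponds to roughly 74% of subunits, but unequal detection makes that approximate, so we shouldn't derive a dissociation constant from it.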